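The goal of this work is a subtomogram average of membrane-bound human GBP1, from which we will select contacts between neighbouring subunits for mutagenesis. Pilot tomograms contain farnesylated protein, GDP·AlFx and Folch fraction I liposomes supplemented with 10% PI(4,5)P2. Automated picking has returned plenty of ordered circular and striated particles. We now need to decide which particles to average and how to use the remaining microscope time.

Before averaging anything, we will establish that the particles sit on a bilayer. On Folch, even with PI(4,5)P2 or PS, activated GBP1 mostly assembles into free polymers. Averaging these could yield a convincing map and send us to mutate contacts from the wrong assembly.

Hub-and-ring discs near 59 nm and stacks with roughly 8 nm layers will be set aside and compared with a liposome-free preparation. Only fringes about 28 nm deep along a visible membrane will be eligible.

Further collection will use brain polar lipid extract, with Folch plus 25% cholesterol as the alternative. This preference has not held uniformly across laboratories, so each batch must first pass a FRET check. We will pair Alexa Fluor 488 near the C-terminus with 0.5% rhodamine-PE, excite at 495 nm, correct for direct acceptor excitation, and require activation to raise I590/(I590 + I520). Sedimentation cannot substitute, as free polymers also pellet.

Mutations will be chosen only from maps of samples in which fluorescence and images both show membrane binding.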